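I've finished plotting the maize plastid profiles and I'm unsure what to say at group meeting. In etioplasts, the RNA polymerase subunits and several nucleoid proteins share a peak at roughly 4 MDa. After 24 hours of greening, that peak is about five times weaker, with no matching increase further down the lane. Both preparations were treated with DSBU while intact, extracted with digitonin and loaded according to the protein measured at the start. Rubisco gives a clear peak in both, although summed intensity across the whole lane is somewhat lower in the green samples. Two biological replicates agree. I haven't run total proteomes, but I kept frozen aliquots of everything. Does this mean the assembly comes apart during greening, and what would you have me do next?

Not yet. Disassembly should usually produce smaller species, and you see none. My first suspicion is poorer recovery from greening plastids. DSBU makes intact chloroplasts largely resistant to digitonin, so as thylakoids develop, attached nucleoids could end up in the pellet. Loading by starting protein would hide that loss, and soluble Rubisco would not report it. A real fall in abundance, or dilution by new photosynthetic proteins, is also plausible.

I'd use the frozen aliquots in this order:

1. Compare equal proportions of total, digitonin supernatant and pellet from both stages. Use SDS extraction and MS, since cross-linked material may not enter a gel. More polymerase in the green pellet indicates extraction loss, while less in the total indicates lower relative abundance.
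2. Check the wells and top slices for trapped material, and replot each subunit as a fraction of its own lane total.
3. If it is in the pellet, extract both stages with 1% SDS, with and without nuclease pretreatment, letting the cross-links hold the assembly together. More digitonin or dodecyl maltoside is unlikely to recover much at this size. Use a large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie. Recovery in maize is uncertain and the peak may shift, so check that the subunits still cluster. Then repeat on fresh plastids with about 1 mM and no DSBU, keeping an untreated digitonin control.

Disassembly becomes convincing if totals and recovery are comparable and the subunits turn up in smaller forms.

At group meeting, you could say: "The extractable 4 MDa assembly falls about fivefold with greening in both replicates, without smaller forms appearing. I'm now testing whether that reflects solubility, abundance or disassembly."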